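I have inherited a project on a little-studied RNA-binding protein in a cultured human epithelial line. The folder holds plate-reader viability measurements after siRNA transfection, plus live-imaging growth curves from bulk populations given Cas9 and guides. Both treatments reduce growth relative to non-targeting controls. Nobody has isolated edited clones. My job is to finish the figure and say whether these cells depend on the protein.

My first impulse is to call two technologies sufficient, but almost anything slows growth. An siRNA can repress unintended transcripts, and Cas9 cutting can itself arrest cells. Those separate injuries would give matching curves, and non-targeting controls would miss both.

I need cells that lack the gene and have recovered from editing. I will isolate at least two independent clones, confirm disruptive changes in every copy, check that the protein is gone, and measure growth under the original conditions. Slow growth corrected by restoring the gene would support dependence. Failure to recover clones would leave me needing a convincing rescue.

If the nulls grow normally, they might have compensated. I will then give each reagent to null and parental cells, comparing each with its own control. Compensation predicts protection, while continued inhibition means that reagent acts through something else. For guides, protection could also mean that their cutting sites are gone, so I will check that.

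For now, my legend will say that the treatments reduced growth and dependence is unconfirmed.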